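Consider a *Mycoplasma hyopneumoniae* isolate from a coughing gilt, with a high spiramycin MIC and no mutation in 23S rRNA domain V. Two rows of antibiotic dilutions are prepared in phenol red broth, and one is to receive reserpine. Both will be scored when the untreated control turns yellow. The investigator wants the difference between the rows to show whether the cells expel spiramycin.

A well turns once accumulated acid crosses a threshold. Under exponential growth, that takes a time roughly inversely proportional to growth rate. Reserpine can thus prevent timely yellowing by retaining spiramycin inside cells or by slowing them directly. The ratio R = MIC without reserpine / MIC with reserpine reflects efflux only when direct slowing is absent. In this species, the customary 20 µg/mL violates that condition. Start at 5 µg/mL, where R can still reach hundreds. Because strain coverage is limited, verify unchanged color timing and colony counts without antibiotic. Reproducible R ≥ 4 then suggests efflux.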